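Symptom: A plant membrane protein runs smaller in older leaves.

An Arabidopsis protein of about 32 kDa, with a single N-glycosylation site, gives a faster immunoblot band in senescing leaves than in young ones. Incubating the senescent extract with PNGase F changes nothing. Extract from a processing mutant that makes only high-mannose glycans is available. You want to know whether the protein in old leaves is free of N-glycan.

Recording "no glycan" now could mislabel a glycoprotein. Both core α1,3-fucosylated plant glycans and single GlcNAc stubs withstand PNGase F, so you need a positional comparison as well.

Remedy: Prepare three tubes of denatured mutant extract. Leave one alone, digest one exhaustively with Endo H, and digest the last with PNGase F after adding nonionic detergent to counter the SDS. Run them in neighbouring wells, placing the old-leaf sample beside the PNGase F digest. Reduce loading until all bands are crisp and similar in strength.

Deciding check: Look for the Endo H band just above the PNGase F band. Its one remaining GlcNAc adds merely 0.2 kDa, yet can produce a visible offset because mass is only one influence on migration. The effect is not widely established, so repeat the run.

Interpretation: With a consistent offset, an old-leaf band matching the PNGase F product supports absence of glycan, and a slightly higher one suggests retained sugar. With no offset, this gel cannot tell one sugar from zero. Use mass spectrometry then, or whenever the sugars need identifying.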